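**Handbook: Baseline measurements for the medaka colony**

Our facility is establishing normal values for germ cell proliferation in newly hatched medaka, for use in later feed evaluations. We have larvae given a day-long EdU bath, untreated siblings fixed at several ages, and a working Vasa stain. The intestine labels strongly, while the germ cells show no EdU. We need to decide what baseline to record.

1. Withhold the zero. In larval zebrafish, EdU baths can miss multiplying germ cells despite bright somatic labeling. Reports conflict, and medaka need their own validation.
2. Count germ cells across ages, because growth without labeling exposes assay failure.
3. Costain Vasa and phospho-histone H3, amplifying the latter with tyramide against a no-primary control. This avoids dependence on uptake.
4. Include uniformly stained nuclei, since counting only obvious mitotic figures discards prophase cells.
5. Record the positive percentage of each gonad's germ cells as a relative index, because G2 cells might contribute.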